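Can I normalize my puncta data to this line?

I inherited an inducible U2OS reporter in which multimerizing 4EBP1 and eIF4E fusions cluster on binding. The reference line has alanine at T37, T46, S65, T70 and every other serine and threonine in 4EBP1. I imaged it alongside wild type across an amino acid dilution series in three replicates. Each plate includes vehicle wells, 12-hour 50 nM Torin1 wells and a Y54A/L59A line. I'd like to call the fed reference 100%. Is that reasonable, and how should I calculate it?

Use the fed reference as your 100%, comparing it with wild-type cells of the same brightness. It is the right construct for the job.

The time to worry is when a reference has alanines only at T37, T46, S65 and T70. In multivalent reporters, that version can gain puncta on mTORC1 inhibition, apparently through other sites, and so sets the ceiling too low. Yours has no serines or threonines left in 4EBP1, so ordinary normalization is appropriate.

1. Segment the cells and record mean fluorescence and puncta count, with identical settings for every line.
2. Divide the cells into fluorescence bins, keeping bins that are populated in all lines. Clustering depends on expression, so unmatched cells can create false differences.
3. Calculate the percentage of cells with more than ten puncta, adjusting that cutoff to your background. Aim for about 50 cells per condition in each replicate.
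4. Look over the plate controls. Y54A/L59A should stay near background, and roughly 70–90% of Torin1-treated wild-type cells should be positive. The reference should be equally high in vehicle and Torin1. Labs have had mixed results with these mutants, and your existing wells let you confirm this directly.
5. Within each bin and replicate, calculate 100 × (sample − off) / (reference − off). Each term is a percentage of positive cells, and "off" is the Y54A/L59A value. Fed wild-type cells may sit above zero, reflecting their basal binding.
6. Combine the bins with the same weights for every condition, then plot the three replicate values and their mean against amino acid concentration.

Label the axis as a percentage of the constitutive reporter signal. Puncta also reflect phosphatase activity, so support any claim about mTORC1 itself with blots of endogenous phospho-S6K and phospho-4EBP1. You have no new cloning to do.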